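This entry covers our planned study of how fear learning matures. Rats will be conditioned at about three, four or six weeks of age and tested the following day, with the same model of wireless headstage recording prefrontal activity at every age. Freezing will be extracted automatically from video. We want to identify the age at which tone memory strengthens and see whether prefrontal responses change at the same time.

1. Check scoring before comparing ages. Adult male C57BL/6N mice prop W2100 transmitters against floors or walls, nose down or head tilted, making rest and freezing indistinguishable. Should young rats do likewise, a hardware effect could pass for development.
2. At each age, film three or four implanted, unconditioned rats from the side in the chamber. Run full sessions with and without the headstage, counterbalanced so that order does not bias the comparison.
3. Compare immobility and propping times. An increase compromises the score whether load or novelty is behind it.
4. Where either rises, try a lighter headstage or counterbalanced support. Refilm, because the change may leave the problem intact.
5. Where ambiguous postures persist, withhold freezing scores and compare neural activity during tones with baseline. Measure behavior in separate, device-free rats at every age, keeping ages comparable. This sacrifices links to individual freezing and leaves equal learning between cohorts an assumption.
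6. Build the developmental curve from the recorded rats only if every age shows normal head carriage and essentially unchanged mobility.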